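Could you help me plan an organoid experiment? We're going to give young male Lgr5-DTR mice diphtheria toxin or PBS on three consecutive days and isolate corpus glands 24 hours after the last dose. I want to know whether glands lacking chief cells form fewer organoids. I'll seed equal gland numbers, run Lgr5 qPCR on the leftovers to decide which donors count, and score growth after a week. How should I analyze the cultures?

Fix a strip of greater curvature from every donor before you isolate glands, and let that strip decide which cultures count. On this schedule, chief cells can be gone with no detectable drop in Lgr5 mRNA, since remaining gland and isthmus cells express it. Your qPCR filter could throw out the very cultures you need.

1. Stain paraffin sections for gastric intrinsic factor (GIF), and count positive cells blind in vertically cut glands.
2. Calculate each donor's depletion as 1 − (GIF+ cells per gland ÷ PBS mean), and confirm on H&E that the cells are missing.
3. Labs report different Lgr5 results, so set qPCR beside histology for at least three donors per group. Use it as supporting evidence only if it falls with the counts.
4. Calculate organoids formed per gland seeded, averaging wells so that each mouse is one replicate.

Compare the PBS donors with the donors whose sections show chief cell loss. Some Lgr5+ cells may still have gone into the wells, so describe the starting material as glands depleted of chief cells.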